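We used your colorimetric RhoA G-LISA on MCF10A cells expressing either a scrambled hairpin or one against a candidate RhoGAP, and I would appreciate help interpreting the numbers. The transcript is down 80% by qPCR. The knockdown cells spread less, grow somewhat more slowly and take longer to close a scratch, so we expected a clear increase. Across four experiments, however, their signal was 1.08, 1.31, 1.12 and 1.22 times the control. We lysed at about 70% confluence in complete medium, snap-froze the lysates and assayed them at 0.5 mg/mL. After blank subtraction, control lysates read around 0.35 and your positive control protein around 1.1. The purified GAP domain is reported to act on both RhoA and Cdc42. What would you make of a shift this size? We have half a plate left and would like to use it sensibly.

I would read this as a probably real but modest rise in total RhoA-GTP. The mean is 1.18-fold and all four experiments agree in direction, although the 95% confidence interval is wide, roughly 1.02 to 1.35. Your controls are well below the positive control, so saturation is unlikely.

There are a few likely reasons the shift is small, in this order:

- The GAP may control a local or stimulus-dependent pool of RhoA, which is diluted in a steady-state lysate. Your phenotypes suggest looking during spreading.
- Cdc42 may be the more important substrate, since disturbing it can also impair spreading and migration. Test this with a Cdc42 G-LISA or PAK-PBD pulldown.
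- Residual protein or adaptation to stable knockdown may blunt the effect. Blot for the GAP and total RhoA first, and try acute siRNA if depletion is poor or RhoA has fallen.

I would spend the remaining 48 wells on replating rather than more steady-state repeats. Starve the cells of serum and EGF overnight, hold them in suspension for about an hour, then plate on fibronectin or collagen. Choose two times by microscopy beforehand, perhaps 20 and 60 minutes, bracketing when the spreading difference appears. Two lines, three conditions (suspension and both times) and three independent experiments in duplicate take 36 wells, leaving 12 for blanks, positive controls and repeats. Lyse quickly in the cold, snap-freeze with spare aliquots and assay everything together at 0.5 mg/mL.

Meanwhile, see whether 5 to 10 µM Y-27632 restores spreading, treating the scrambled cells too. Closing the gap would support excess Rho-ROCK signaling. Also confirm the phenotype with a second hairpin or, better, rescue with hairpin-resistant wild-type versus catalytically dead GAP, because slow growth is a common off-target effect and can itself delay scratch closure.

If RhoA stays near 1.2-fold and Cdc42 is unchanged, move to a RhoA biosensor to look for a local change. If the slow growth comes with poor mitotic rounding or mistimed mitosis, also compare G1/S (double thymidine) and G2 (RO-3306) lysates with asynchronous ones, since a rise confined to one phase would be largely averaged away.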